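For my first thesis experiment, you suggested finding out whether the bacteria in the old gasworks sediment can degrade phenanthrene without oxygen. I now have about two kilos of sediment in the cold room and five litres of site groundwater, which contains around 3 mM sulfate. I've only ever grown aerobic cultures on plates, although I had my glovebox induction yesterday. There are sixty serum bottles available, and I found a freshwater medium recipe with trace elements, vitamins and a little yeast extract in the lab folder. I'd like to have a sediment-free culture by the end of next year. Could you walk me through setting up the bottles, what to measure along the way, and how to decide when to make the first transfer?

I'd start with sulfate-reducing sediment slurries, leaving out the yeast extract because it feeds bacteria that don't need phenanthrene. Activity may take six months or more, so a sediment-free culture next year is possible but ambitious.

1. Keep the sediment cold, sealed and waterlogged, and freeze some for baseline PAH and DNA analysis. Handle it as toxic material.
2. Prepare bicarbonate-buffered medium at pH 7.2 with 15 mM sulfate and resazurin. Autoclave the base, cool under 80:20 N2/CO2, then add sterile bicarbonate, vitamins and 1 mM sulfide. Practise with a colleague until your bottles stay colourless overnight.
3. In the glovebox, put 10 g of mixed sediment and 50 mL of medium into each 120 mL bottle. Add 2 mL of anoxic heptamethylnonane, an inert carrier, containing 5 mg/mL phenanthrene. Crimp with butyl stoppers and flush with N2/CO2, since glovebox hydrogen feeds sulfate reducers.
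4. Set up six with phenanthrene, four with carrier only, and four with phenanthrene but autoclaved on three successive days before dosing. Add four live bottles using anoxic groundwater with sulfate topped up, plus four matching carrier-only controls, in case the community prefers site water. Save the rest for transfers.
5. Incubate in the dark at 20 to 25 °C. At the start and monthly, withdraw 0.5 mL with a flushed syringe for sulfate and sulfide. Trust sulfate more, because sediment iron traps sulfide. Measure phenanthrene in the carrier by GC or HPLC every two months.
6. Transfer when sulfate use exceeds the carrier-only controls on successive samplings and roughly half the phenanthrene has gone relative to sterile controls. Complete oxidation would use about 8 mM sulfate here. Existing tar may obscure the sulfate difference, so then rely on phenanthrene loss.
7. Move 10 to 20% of shaken slurry into fresh medium, keeping and refeeding the parents. Expect three or four transfers to lose the sediment.

Start a few naphthalene bottles too, as they usually respond sooner and give your thesis a fallback.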